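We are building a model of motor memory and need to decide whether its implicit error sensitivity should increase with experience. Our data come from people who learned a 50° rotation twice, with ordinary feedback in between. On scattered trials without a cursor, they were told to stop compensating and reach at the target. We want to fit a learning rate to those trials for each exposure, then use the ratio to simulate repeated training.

Fitting probes directly mistakes leftover strategy for implicit learning. If a fraction λ of aim A survives the instruction, probes measure P ≈ I + λA, where I is implicit adaptation. Hence ΔP ≈ ΔI + λΔA. Rapid recall makes ΔA large early, inflating your ratio.

Ordinary reaches obey H = I + A. Collect aim reports on every trial and fit I = H − A, which requires no switching. Verify against closing aftereffect blocks.

Washout feedback also depresses later adaptation, so take the ratio's denominator from a first-exposure control given matched veridical practice.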